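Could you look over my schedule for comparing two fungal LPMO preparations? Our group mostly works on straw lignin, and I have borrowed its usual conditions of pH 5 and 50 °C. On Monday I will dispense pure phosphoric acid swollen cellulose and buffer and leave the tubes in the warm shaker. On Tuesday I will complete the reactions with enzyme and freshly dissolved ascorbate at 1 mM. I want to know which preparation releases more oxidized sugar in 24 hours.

Your schedule is reasonable. A warm day without enzyme is a concern when isolated lignin is the only electron donor. Holding lignin with cellulose can lower the oxidized sugar yield even if nothing is removed, so those reactions are best assembled all at once. Your tubes contain no lignin, and their electrons come from ascorbate added fresh on Tuesday.

1. Dispense the cellulose on Monday, capping tightly and treating every tube alike.
2. On Tuesday, add the ascorbate and equal enzyme loadings to replicate tubes.
3. Include blanks without enzyme and blanks without ascorbate.
4. Shake for 24 hours after enzyme addition, then stop all reactions in the same way.
5. Compare blank-corrected oxidized sugar peak areas by anion-exchange chromatography, leaving out the peaks that ascorbate itself contributes.

If you later switch to your group's lignin as the donor, revisit the schedule. Evidence for the holding penalty is thin and results differ among labs, so check held tubes against freshly mixed ones at that point.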